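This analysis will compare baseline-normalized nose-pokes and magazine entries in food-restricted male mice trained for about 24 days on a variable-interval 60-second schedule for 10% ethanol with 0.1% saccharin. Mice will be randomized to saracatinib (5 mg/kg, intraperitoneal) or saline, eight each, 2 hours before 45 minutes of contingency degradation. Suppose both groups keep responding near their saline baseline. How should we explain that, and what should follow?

Contingency degradation delivers rewards regardless of responding, so goal-directed mice poke less while habitual mice carry on. Extended variable-interval training favours habit, and saline mice staying near baseline would indicate that it had done so. A drug that restored goal-directed control would lower poking relative to those controls.

Could saracatinib have worn off before testing? It would need to be largely cleared between 2 and 2.75 hours after injection. It enters the brain and has a half-life of hours in mice, so substantial exposure should persist throughout the session. Timing is therefore an unlikely explanation.

We will conclude that responding was habitual and that a single 5 mg/kg dose did not detectably restore sensitivity to the contingency. Unchanged magazine entries will argue against sedation or loss of interest in the reward. We will report the group difference with its confidence interval, since eight mice per group cannot exclude a modest effect. A shorter injection interval is not warranted, and any follow-up should ask whether repeated dosing during training affects habit formation.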